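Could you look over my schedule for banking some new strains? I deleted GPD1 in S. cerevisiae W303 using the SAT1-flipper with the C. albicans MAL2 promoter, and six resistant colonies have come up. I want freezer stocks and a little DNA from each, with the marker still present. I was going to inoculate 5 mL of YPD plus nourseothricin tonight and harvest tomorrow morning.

Replace those tubes with YPD plates containing 10 or 75 µg/mL nourseothricin, at a dose that blocks your parent strain. This cassette supports S. cerevisiae growth on selective agar but only poorly in selective broth, so good clones could look like failures tomorrow. Plain broth lets marker-free cells accumulate, because the promoter driving FLP is leaky.

Streak for single colonies at 28–30 °C, then patch one per clone onto the same medium. Allow the patches one to two days, and scrape them into 15% glycerol for −80 °C storage and into water for DNA.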